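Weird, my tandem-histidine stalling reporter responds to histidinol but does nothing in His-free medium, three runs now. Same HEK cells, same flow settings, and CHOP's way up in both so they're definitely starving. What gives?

Most likely, His-free medium triggers the stress response without stalling ribosomes enough for your reporter. CHOP can rise with a modest drop in tRNA charging, and the resulting fall in initiation reduces both histidine demand and collisions. Histidinol inhibits the synthetase directly, so charging has less chance to recover.

I'd consider these causes, in order:

1. Reduced initiation is masking the stall. Add 200 nM ISRIB at withdrawal, or a GCN2 inhibitor if translation stays low.
2. Residual histidine keeps the tRNA charged. Use dialysed serum, wash twice, plate sparsely and refresh the medium after an hour.
3. Too little new reporter is made to show above the existing fluorescent protein. Induce expression at withdrawal or use a destabilised version. Also try 2, 5 and 20 µM histidine, since partial limitation allows more synthesis.

For the next run, compare fed, histidinol, His-free, His-free plus ISRIB and His-free plus histidinol, alongside a control reporter lacking the repeat. Inspect each colour separately if it's a ratio reporter, and give parallel wells a 10 minute puromycin pulse to check translation.

Rescue by ISRIB supports the first cause. Substantial translation with a response only after adding histidinol suggests the second. If even histidinol fails in His-free medium and puromycin labelling is minimal, suspect the third.

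Failing a clear result, measure tRNA-His charging by acid-urea northern under both treatments.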